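One extra phosphate, about 80 daltons, can hide a peptide from a database search. After proteins are crosslinked to RNA and digested, analysts expect each attached nucleotide to keep one phosphate. The most abundant remnant can have two, and software given only the expected mass passes over it.

In general, a small local difference can put a genuine target outside a method's definition, and the omission looks like absence.

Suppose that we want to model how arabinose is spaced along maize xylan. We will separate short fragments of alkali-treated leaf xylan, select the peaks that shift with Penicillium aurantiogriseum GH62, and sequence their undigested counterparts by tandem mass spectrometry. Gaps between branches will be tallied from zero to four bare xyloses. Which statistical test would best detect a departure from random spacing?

Entry to this dataset depends on recognition, and recognition may depend on the very property being tallied. The enzyme acts as the mass list, and a branch on the next xylose as the extra phosphate. Fragments with gaps of zero could drop out, leading any test to suggest that the plant avoids adjacent branches.

Unlike a database search, this selection cannot be repaired by reanalysis, because the missing fragments would never be sequenced. GH62 can leave arabinose in place beside a xylose bearing arabinose or methylglucuronic acid, even after 24 hours with plentiful enzyme, possibly for steric reasons. GH51 can release it.

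Since laboratories report differing outcomes, compare the enzymes on standards with known spacing. Then screen separate aliquots with each, sequence every peak that either shifts, and include those sensitive only to GH51 before testing the distribution of gaps.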